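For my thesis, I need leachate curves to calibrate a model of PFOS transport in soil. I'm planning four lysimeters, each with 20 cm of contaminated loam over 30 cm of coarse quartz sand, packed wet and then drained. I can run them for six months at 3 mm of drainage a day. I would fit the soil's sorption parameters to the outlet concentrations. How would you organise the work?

Measure the sand's effect on PFOS before committing to this design. A thick, drained bed retains it, so the main breakthrough needs months to begin and goes on building for over a year. A soil-only fit would assign that delay to your loam and make it seem to release PFOS much too slowly.

1. Estimate the scale. You expect about 540 mm of drainage. For thick, coarse sand near 20% saturation, modelling suggests a mean delay of roughly 60 mm per centimetre, or 1,800 mm for your bed, although the rise starts much sooner. The figure may be too high, but it gives you good reason to check.

2. Measure the lag. Build two small outlet assemblies, one with the planned bed and one without. Drip the same PFOS solution through both, as dilute as your leachate and at your unsaturated flow of 3 mm daily. Plot both curves against cumulative drainage. The bed matters if their separation is a sizeable part of 540 mm.

3. If it matters, first try a thinner bed or none in small units containing your loam. This may or may not improve things. Sand also filters, so check whether PFOS-bearing fines get through and whether the soil's water content changes.

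4. If the bed stays, give it its own retention in the model and extend the run to cover the main breakthrough. Saturated packing followed by abrupt draining gives a small initial pulse. Do not fit its decline as exhaustion of the soil.

5. At the end, extract the bed and draw up a mass balance for loam, sand and leachate. The release your soil model must reproduce is the PFOS collected plus the PFOS in the sand.

Put the outlet comparison first in your thesis timetable, and choose the bed depth and run length from it.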